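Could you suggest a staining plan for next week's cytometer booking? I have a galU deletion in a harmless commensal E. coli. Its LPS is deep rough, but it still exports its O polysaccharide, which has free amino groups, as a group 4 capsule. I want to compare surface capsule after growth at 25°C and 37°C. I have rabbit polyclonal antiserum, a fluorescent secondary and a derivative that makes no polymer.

Your strain cannot anchor this polymer to LPS, so washing may strip it off and leave live staining weak and erratic. Fix before any wash. The amino groups might seem a reason to avoid aldehydes, but polyclonal binding can survive, and those groups probably let formaldehyde cross-link the capsule in place.

Grow both cultures to OD600 0.5 and pellet once, gently. Resuspend directly at 2 × 10^7 cells/mL in PBS with 0.5% formalin (about 0.2% formaldehyde). Leave out Tris, glycine and BSA, which consume fixative. Agitate overnight at room temperature.

Next day, wash and add titrated antiserum for an hour at 4°C. Wash in PBS with 1% BSA, add secondary for an hour on ice, wash again and post-fix in 4% formalin for 20 minutes on ice. Report mean fluorescence minus the secondary-only value.

The evidence comes from just one polymer, so first stain several cultures both live and fixed, including your negative derivative and preimmune serum. Keep fixation if the signal becomes stronger and steadier while the controls remain negative.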